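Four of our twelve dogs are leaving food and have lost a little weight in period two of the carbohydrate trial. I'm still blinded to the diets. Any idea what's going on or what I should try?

My best bet is one less palatable diet, perhaps from its texture or a stale batch. Ask an unblinded colleague whether the four share a food and whether its period one dogs also left some. They can check for rancidity or mold and verify calorie allowances without unblinding you. If any diet replaces starch with dextrose, have them check its stool scores too, since a large sugar load can cause diarrhea and weight loss, though not always.

Have your vet examine the dogs now, urgently if there is vomiting, diarrhea, lethargy or a day without eating. If their diets differ, look for shared housing stress, illness or an abrupt changeover.

Weigh leftovers daily and dogs twice weekly. Try fresh bags and two quiet, separate meals, then a measured splash of warm water for all twelve. Avoid toppers, which confound the comparison. Agree on a withdrawal threshold with the vet, such as 10% weight loss, with review at 5%.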